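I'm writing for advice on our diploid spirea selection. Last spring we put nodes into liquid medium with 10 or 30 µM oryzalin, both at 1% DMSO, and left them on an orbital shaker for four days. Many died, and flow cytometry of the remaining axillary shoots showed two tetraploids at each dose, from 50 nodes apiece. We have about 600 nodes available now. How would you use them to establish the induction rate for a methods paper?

Your most valuable addition is a group that gets everything except oryzalin and is then tested for ploidy. Days of shaking in solvent-containing medium can yield polyploid axillary shoots unaided. That background is poorly characterised, but it could account for all of your 4%. Describe last spring's plants as recovered after treatment, with the cause unresolved.

Before starting, sample untreated stock shoots to see whether any are already mixoploid.

Assign 100 nodes each to 0, 30, 100 and 250 µM oryzalin. Hold DMSO at 1% throughout, run all groups together, and transfer them on the same schedule. I would shorten exposure to two days, as longer treatment tends to cost both survival and yield.

Put the remaining 200 on solid medium for ten weeks, half with 5 µM trifluralin and half with just the matching solvent, about 0.04%. This avoids shaking and may be more consistent, although these settings are only starting points for spirea.

Resist shrinking either control. With no polyploids among n shoots, the 95% ceiling is approximately 3/n, so you need around 60 survivors to exclude a 5% background.

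Take one shoot per living explant and use identical cytometry for all six groups. List tetraploids, mixoploids and octoploids in separate columns.

Calculate tetraploids per initial node and per survivor. For each treatment, subtract the corresponding control value and publish that difference, with its confidence interval, as the drug's effect. Fisher's exact test suits the small counts. Analyse deaths against the controls too, because the shaking procedure may explain many of your earlier losses.

Finally, examine the liquid series. Yield climbing with concentration strengthens your case, and levelling off far above the control may just reflect saturation. Recommend the treatment with the widest margin over its own control.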